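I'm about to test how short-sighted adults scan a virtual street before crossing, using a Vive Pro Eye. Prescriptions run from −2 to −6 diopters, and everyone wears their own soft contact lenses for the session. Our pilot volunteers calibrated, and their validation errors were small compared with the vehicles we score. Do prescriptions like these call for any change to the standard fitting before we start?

Go ahead with the standard fitting and calibration. Vision correction calls for special handling on this headset when glasses frames push the lower rubber flaps over the infrared illuminators, which can make a trackable person fail calibration. Your participants wear contacts, so there are no frames to move the flaps. Contact wearers generally track about as well as people who need no correction, and your pilot gives no reason to expect otherwise. Keep your usual validation in each session, and recruit across the prescription range as planned.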